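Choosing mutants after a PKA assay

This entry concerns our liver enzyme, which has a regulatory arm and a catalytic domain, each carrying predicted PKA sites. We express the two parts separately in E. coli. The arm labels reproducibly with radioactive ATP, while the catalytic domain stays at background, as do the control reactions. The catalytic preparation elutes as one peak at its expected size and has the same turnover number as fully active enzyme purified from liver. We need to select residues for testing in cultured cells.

A blank domain needs retesting as shorter, nested pieces when poor folding in bacteria may have concealed its sites. This preparation has native activity and shows no aggregation, so PKA has already been offered a properly folded domain. Follow the ordinary procedure.

1. Record the catalytic domain as negative under these conditions, and do not subdivide it. Cutting up a working fold could expose residues that are normally buried and create misleading positives.
2. Change each predicted site in the arm to alanine, singly and together, because several may contribute to the signal.
3. Repeat the assay with kinase-dead, tag-only and no-substrate controls. These reveal contaminating kinases, labeling of the tag and bands from the kinase preparation.
4. Compare background-subtracted signal per mole, so that unequal loading is not mistaken for loss of a site.
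5. Look for the identified phosphates in the native enzyme by mass spectrometry, since an isolated arm may be unusually accessible.
6. Test alanine and glutamate versions in cells lacking the enzyme, because labeling alone does not establish function.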